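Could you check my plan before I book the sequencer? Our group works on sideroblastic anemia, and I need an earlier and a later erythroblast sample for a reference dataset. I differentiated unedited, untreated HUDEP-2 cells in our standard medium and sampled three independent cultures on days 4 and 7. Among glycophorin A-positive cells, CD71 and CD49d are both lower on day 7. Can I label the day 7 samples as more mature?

Yes, you can. These markers become doubtful when heme synthesis is defective or cells are loaded with iron, because both may then fall without the cells advancing. Your samples are unedited, untreated cells in standard medium, so the normal decline during terminal differentiation applies.

1. Gate on live, single, glycophorin A-positive cells in the same way for both days. Exclude dead cells carefully, since they accumulate late in culture and bind antibodies nonspecifically.

2. Confirm that antibody amounts and instrument settings matched between sessions, using your calibration bead records to rule out drift.

3. Plot CD71 against CD49d and apply one set of gates throughout. Record each marker's median intensity and the fraction of cells in the low gate.

4. Compare day 7 with day 4 within each culture, treating the three cultures as your replicates.

Then submit the RNA as planned. Describe the day 7 population as more mature on the basis of lower CD71 and CD49d, and include the gate frequencies, since each harvest contains a mixture of stages.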